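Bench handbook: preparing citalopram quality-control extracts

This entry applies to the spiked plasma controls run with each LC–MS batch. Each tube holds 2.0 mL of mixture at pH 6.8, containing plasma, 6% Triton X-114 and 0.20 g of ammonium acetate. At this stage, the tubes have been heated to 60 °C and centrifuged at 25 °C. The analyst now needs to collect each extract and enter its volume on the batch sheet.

1. Check the salt content, because at 20–30% ammonium acetate an extra aqueous layer can form under the extract and require removal by microsyringe. These tubes contain 10% (w/v), so expect just two layers, with the viscous phase lowest.
2. Confirm this by eye and pour off the top layer as usual. No syringe is needed, because no aqueous layer lies below the extract.
3. Enter the remaining volume without correction, since it is the surfactant phase itself.
4. Add a recorded amount of ethanol to thin the extract for injection.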